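About 1.6 kilobases of natural promoter can transform the verdict on a mutant of EWS/FLI, a cancer protein that activates genes. The mutant looks almost inert on an excised DNA repeat, but vigorous when the flanking promoter is included, possibly because nearby factors assist it. In general, an element tested alone can underperform through losing its neighbours' help.

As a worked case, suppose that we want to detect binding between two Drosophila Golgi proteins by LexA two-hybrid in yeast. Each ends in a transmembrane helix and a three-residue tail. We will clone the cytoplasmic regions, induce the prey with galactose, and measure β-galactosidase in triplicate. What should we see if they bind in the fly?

These constructs also separate a working part from its setting, forfeiting any contacts or alignment that the setting provides. The cytoplasmic regions correspond to the excised repeat, and the anchors in their membrane to the flanking promoter. We might see only background activity and wrongly abandon the pair.

For tail-anchored ER proteins in GAL4 two-hybrid, intact fusions can give selective signals that disappear on anchor deletion, possibly through lost contacts or positioning. Whether Golgi proteins behave this way with LexA needs checking. Build full-length versions as the primary constructs, with LexA or the activation domain at the N-terminus. Assay the deletions in parallel, confirm their expression, and add an unrelated tail-anchored Golgi protein as a control. If the suspicion holds, only the intact pair should respond. If nothing does, move to split-ubiquitin.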